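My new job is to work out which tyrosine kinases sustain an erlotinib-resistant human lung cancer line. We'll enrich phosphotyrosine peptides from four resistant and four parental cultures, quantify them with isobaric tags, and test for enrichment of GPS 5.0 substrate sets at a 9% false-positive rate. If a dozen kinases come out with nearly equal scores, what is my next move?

A tie could mean that the sets contain much the same sites, and the obvious response is to keep only the best predictions. That assumes the shared members are the weak ones. If different classifiers agree most about their top hits, raising the bar strips away their disagreements and leaves them looking more alike.

My kinase models might all favour familiar phosphotyrosines, perhaps because those dominate the training data. A few such sites rising in the resistant cells would then lift many kinases together. I'd report broad rewiring where one enzyme might be responsible, or order the wrong inhibitor.

The cause isn't settled, but the direction is known: GPS 5.0 tyrosine sets overlap more at 4% than at 15%, and the overlap crosses kinase families. My next move is therefore to loosen.

I'll get unfiltered scores on one reference proteome, keep known phosphosites, and build sets at 15%, 9% and 4%. For each, I'll draw a network joining kinases that share at least half of their combined sites. If links multiply with tightening, I'll remove the most connected sites and recalculate, which should thin the network if a common core is responsible. Enrichment gets rerun at the cutoff with least overlap and adequate coverage, with kinases that remain joined reported as one candidate group.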